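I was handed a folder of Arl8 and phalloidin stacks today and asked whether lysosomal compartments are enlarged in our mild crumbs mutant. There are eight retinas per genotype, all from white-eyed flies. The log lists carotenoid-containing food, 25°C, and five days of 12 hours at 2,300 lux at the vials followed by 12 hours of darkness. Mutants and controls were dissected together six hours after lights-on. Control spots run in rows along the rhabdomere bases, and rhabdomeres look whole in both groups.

Images like these reflect the light a fly has lived under, probably because rhodopsin turnover supplies much of the material its lysosomes handle. Had the flies spent their days at a few hundred lux, I would worry that the light-dependent crumbs change had never been drawn out. Had bright lamps run all night, I would worry about clusters in the controls masking it.

Neither applies here. The log gives 2,300 lux with dark nights, which suits this allele, and the orderly control rows agree with it. The whole rhabdomeres tell me I am looking before degeneration. I have no reason to request new flies or a lamp pilot, so I will quantify as usual.

I will outline lengthwise ommatidia on the phalloidin channel, in slices at least 1 µm apart, and detect Arl8 spots at least five standard deviations above each region's mean. Then I will average size and intensity per stack and divide by this experiment's control mean, treating retinas as the replicates. I can report whatever comes out as a fair comparison of compartment morphology.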